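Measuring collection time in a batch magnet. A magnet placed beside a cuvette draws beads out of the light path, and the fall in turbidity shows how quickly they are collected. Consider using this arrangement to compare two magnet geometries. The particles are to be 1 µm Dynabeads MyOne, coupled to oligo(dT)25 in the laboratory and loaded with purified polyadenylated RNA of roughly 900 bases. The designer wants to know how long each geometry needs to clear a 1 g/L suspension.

The most important choice is the suspending liquid. Deionized water seems ideal, since salt screens the electrical repulsion between particles. These loaded beads behave in the opposite way. In water they form clumps of several micrometres within minutes, even under vigorous stirring, and do so faster at higher concentrations. In stirred high-salt lysis/binding buffer containing SDS, they remain separate. Because clumps are more readily collected, a clearing curve in water can make a magnet look better than it is.

The mechanism is unsettled. RNA may link neighbouring beads, or oligo(dT) coupling may leave them sticky, while the buffer's protection could come from its detergent, salt or pH.

Begin by preparing buffer with 15.76 g Tris-HCl, 21.20 g LiCl and 10.0 g SDS per litre, at pH 7.5. Suspend the beads in it at the working concentration.

Next, probe-sonicate a 0.4 L portion for 1 minute at 52.3 kW/m³, which corresponds to about 21 W delivered to the liquid. Do this ahead of every test and after storage. Refrigeration and freezing both produce clumps even in buffer, and stirring cannot be trusted to undo them. The dose may shed some oligo(dT), but it leaves binding capacity intact. It could also harm bound RNA, so apply it before loading when the RNA is needed whole.

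Then keep the suspension stirred and size a sample, using buffer for any dilution. Look for a diameter near 1 µm. Plain carboxyl beads are no substitute for this check, because their behaviour does not predict that of loaded beads.

Finally, blank the photometer with buffer, fill the cuvette, position the magnet and promptly record turbidity against time. Repeat with freshly dispersed beads for the second geometry, using the same clearing endpoint. Choose the magnet and its collection time from these curves in buffer.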